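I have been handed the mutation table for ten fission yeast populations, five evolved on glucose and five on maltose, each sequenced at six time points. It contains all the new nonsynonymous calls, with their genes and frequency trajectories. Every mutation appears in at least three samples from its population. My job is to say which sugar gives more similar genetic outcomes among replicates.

A hasty overlap score would mistake dilution for weaker parallelism if one sugar had more mutations seen only once. Their private genes swell the union despite frequency cutoffs or chance corrections, which calls for comparing results with and without them. Here, though, every mutation appears at least three times, so requiring two detections would remove nothing.

I will pool each population's mutated genes as usual, calculate J = |A∩B| / |A∪B| for pairs on the same sugar, and test the difference in means by permuting population labels.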